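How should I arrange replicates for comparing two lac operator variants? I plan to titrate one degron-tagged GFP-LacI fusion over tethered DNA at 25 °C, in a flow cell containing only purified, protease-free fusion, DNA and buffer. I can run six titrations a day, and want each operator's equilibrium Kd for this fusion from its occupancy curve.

Reading affinity from occupancy assumes that molecules leave only by letting go, and yours carry a destruction signal. Destroying bound protein adds another exit. That is probably why, in yeast, degron-tagged LacI fills fewer sites than stable LacI at equal free concentration, and why a weak promoter is the better way to cut background there.

But a degron only marks a protein. Something else must degrade it, and your flow cell contains nothing that can. Any direct effect of the tag is simply a property of the fusion you want to measure.

Use an ordinary design. Run three titrations per operator each day, in alternating order, on three days with fresh dilutions. Let each point equilibrate, fit each curve separately, and compare the operators within days.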